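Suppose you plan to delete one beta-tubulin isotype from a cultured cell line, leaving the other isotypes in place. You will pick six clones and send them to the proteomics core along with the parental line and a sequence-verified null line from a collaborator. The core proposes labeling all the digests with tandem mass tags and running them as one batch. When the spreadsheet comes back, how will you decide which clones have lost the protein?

Read the intensities. When positives and negatives share a batch, an absent protein can show almost every peptide detected in that batch, so peptide tallies and coverage mislead. Compare each clone with the verified null, peptide by peptide. Positives typically run about ninefold higher, sometimes only two- to threefold, so check the gap for tubulin using your parental channel. With separate injections, you would compare coverage and abundance together, reading sparse, faint signal as probable absence. Here, keep the clones that match the null and confirm them by sequencing.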